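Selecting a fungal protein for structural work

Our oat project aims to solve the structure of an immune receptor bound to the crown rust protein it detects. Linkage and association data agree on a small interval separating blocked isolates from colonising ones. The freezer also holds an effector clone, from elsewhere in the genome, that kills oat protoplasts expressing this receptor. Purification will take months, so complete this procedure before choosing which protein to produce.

The usual first move is to pair each interval gene with the receptor and purify whichever kills. However, the interval may encode a suppressor, which stays silent in pairs, while the detected effector is conserved and invisible to mapping.

1. Check the stored effector in colonising isolates. An intact, expressed copy suggests suppression.
2. Clone both isolate classes' alleles of every differing candidate, since their contrast is the evidence. Omit signal peptides for intracellular recognition.
3. In one oat preparation, measure viability with receptor alone (B), receptor plus effector (D), receptor plus each allele, and all three together (S). Only the last can reveal suppression.
4. Fix the effector dose, balance DNA with a neutral construct, and add receptor-free wells to exclude dilution and reporter effects.
5. Calculate (S − D)/(B − D). Rescue by only the colonising allele, with baselines unchanged, identifies a suppressor. Check that it tracks isolate phenotypes.
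6. If so, purify the conserved effector, because the suppressor need not bind the receptor. If only a blocked allele causes receptor-dependent death, pursue that protein.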